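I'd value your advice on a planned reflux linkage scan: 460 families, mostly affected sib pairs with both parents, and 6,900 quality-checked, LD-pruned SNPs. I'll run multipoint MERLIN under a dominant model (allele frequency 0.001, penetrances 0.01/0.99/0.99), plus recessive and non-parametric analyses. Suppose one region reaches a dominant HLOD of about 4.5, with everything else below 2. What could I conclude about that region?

Let's start with the assumed allele frequency, since 0.001 and those penetrances are unlikely to describe reflux accurately. Could a wrong value manufacture the peak? At an unlinked locus, marker transmission follows Mendelian expectations whatever disease model we choose. A misspecified model therefore mostly costs power and distorts the estimated fraction of linked families. Changing the frequency could alter the height and shift the summit somewhat, but we still need real excess sharing to reach 4.5. Typed parents and pruned SNPs also largely protect us from wrong marker frequencies and linkage disequilibrium, which can inflate scores.

Next we should pay for running three analyses and estimating heterogeneity. Starting from the usual genome-wide threshold of about 3.3, we add roughly 0.3 for the heterogeneity parameter and at most about 0.5 for three correlated analyses. That brings us to about 4.1, which the peak still clears. Gene-dropping simulations would give an exact figure. In sib pairs we would also expect the non-parametric score to rise at the same place, and would check the data if it did not.

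We can conclude that the region shows genome-wide significant linkage and probably contains a variant or variants contributing to reflux in some of these families. That does not establish dominant inheritance, the assumed penetrance or a particular gene, and the fitted proportion of linked families is only a model-dependent estimate. Nor do low scores elsewhere exclude other loci. We would take a generous support interval, about 1.5 to 2 LOD units down from the peak, into sequencing and replication.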